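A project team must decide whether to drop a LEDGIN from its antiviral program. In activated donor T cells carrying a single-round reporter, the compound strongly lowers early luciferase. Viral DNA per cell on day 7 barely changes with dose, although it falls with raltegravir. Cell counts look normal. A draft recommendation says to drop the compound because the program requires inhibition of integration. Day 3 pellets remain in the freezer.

**1. Do these data justify dropping the compound?**

They do not. Late DNA reflects both integration and subsequent growth. Expressing T cells appear to be outgrown, so vehicle cultures lose proviruses while silenced cultures keep them. This can erase real inhibition within a week, even with normal cell counts. The fall with raltegravir makes leftover unintegrated DNA a less likely explanation.

**2. Which measurement should decide the matter?**

The team should run nested Alu-LTR qPCR on the day 3 pellets, normalize to a single-copy gene, and fit treated copies divided by vehicle copies against dose. A falling curve supports keeping the compound. Running this assay only on day 7 would not help, because the cell population has already changed.

**3. How can they check the explanation?**

They should assay day 7 DNA the same way and calculate retention, R = day 7 copies/day 3 copies. The ratio R(dose)/R(vehicle) is the factor by which waiting inflated residual integration. A rise with dose supports selection. Outgrowth is inferred from few donors, so they should repeat this with additional donors.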